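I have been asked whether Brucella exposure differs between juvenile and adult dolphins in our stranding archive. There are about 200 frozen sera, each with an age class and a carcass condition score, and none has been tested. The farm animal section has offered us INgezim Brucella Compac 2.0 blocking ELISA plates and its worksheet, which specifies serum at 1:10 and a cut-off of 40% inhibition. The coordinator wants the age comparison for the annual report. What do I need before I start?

I should run these at a final 1:20, using 5 µL serum and 95 µL diluent, and keep the 40% cut-off. My comparison depends on the positives being real. At 1:10, something like one unexposed dolphin in fifteen could read positive, probably because concentrated serum obstructs the kit's antibody nonspecifically. That would inflate both prevalences and could blur an age difference. Going to 1:40 risks losing infected animals.

The support for 1:20 is thin, so I will check it first. I need culture-confirmed positives and dozens of negatives from dolphins under human care with no wild contact, no compatible illness and earlier negative serology. Our strandings of unknown status cannot serve as negatives. I will run both sets in duplicate at 1:5, 1:10, 1:20 and 1:40, calculating inhibition as 100 × (1 − sample optical density / negative control optical density). Of the dilutions without false positives, I will keep whichever detects the most confirmed cases.

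Only then will I compare ages, with confidence intervals, noting that weak responses may be missed and degraded sera may behave differently.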